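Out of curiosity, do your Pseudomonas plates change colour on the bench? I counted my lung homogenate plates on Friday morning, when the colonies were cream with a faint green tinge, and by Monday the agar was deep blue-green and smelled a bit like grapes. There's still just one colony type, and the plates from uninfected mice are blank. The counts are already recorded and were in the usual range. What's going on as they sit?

That colour change is normal for Pseudomonas aeruginosa, and it is almost certainly pyocyanin building up over the weekend. With one colony type, blank plates from uninfected mice and the usual numbers, your Friday counts stand.

Three things are happening as the plates sit:

1. The early green tinge is probably mostly pyoverdine, a yellow-green fluorescent molecule that the bacteria secrete to scavenge iron.
2. As colonies become dense and growth slows, quorum sensing turns up production of pyocyanin. It is blue when oxidised and diffuses through the agar, combining with pyoverdine to give that deep blue-green.
3. The grape smell comes from 2-aminoacetophenone, a volatile that also accumulates in older cultures. It's characteristic, though best not sniffed deliberately.

Keep counting at the same incubation time, since colonies continue to spread and merge at room temperature. If you want to hold plates for a recount, seal and refrigerate them, which slows both growth and pigment production.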